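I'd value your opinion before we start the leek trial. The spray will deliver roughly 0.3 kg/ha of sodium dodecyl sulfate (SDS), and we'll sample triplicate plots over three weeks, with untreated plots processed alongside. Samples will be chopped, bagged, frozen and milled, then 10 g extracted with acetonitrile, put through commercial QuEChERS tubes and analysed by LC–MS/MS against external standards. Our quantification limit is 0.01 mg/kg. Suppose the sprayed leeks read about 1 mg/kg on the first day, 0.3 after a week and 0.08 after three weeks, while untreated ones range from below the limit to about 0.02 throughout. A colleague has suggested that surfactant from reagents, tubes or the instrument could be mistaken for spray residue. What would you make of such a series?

Let's follow a dodecyl sulfate ion from the nozzle. We apply 30 mg per square metre, so if a few kilograms of leeks intercept a tenth to a fifth of it, we expect roughly 1 mg/kg. Our ion dries onto wax or runs into a leaf axil. It cannot evaporate, but over the following days rain can remove it, microbes can cleave it and new growth dilutes it.

In the laboratory, it may meet identical ions from detergent, tubes or the instrument, and the detector cannot tell them apart. However, untreated leeks make the same journey and collect at most 0.02 mg/kg. That is 2% of our first reading, 7% of the second and a quarter of the last. To explain even the last, contamination would have to be four times the highest control and favour sprayed samples. Carryover could be selective, but it would take about 8% from a first-day extract, which is unlikely and would show in a solvent injection.

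Could our ion disappear before we count it? Chopping exposes it to sap and microbes, but it is fairly stable over a short wait, and freezing largely stops enzymatic attack. It then enters the acetonitrile, where an amine cleanup sorbent may retain some, and reaches the source, where leek components may suppress its signal. External standards correct neither effect, so absolute values need a spiked-leek recovery. Still, these losses should be similar fractions at each date, and they would have to change about twelvefold to manufacture this decline.

We should therefore read the series as real spray residue, falling by about 70% in a week and roughly 90% in three weeks. The final value is above background, although perhaps only 0.06 to 0.08 mg/kg comes from the spray. We can go ahead, reporting the controls alongside and treating future readings near 0.02 as indistinguishable from background.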